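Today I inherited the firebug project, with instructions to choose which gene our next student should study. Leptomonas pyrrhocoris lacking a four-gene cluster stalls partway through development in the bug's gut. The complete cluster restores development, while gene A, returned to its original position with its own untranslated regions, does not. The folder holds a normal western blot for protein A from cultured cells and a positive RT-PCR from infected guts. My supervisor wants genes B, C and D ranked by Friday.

I cannot drop A yet. Control in these organisms is largely post-transcriptional, so a construct can give protein in culture and RNA in the bug without detectable protein there. First I will stain gut-derived cells beside wild type and the complete-cluster line, setting background with the deletion and comparing stages identified by shape. Proper expression would show that A alone is insufficient. Absence from a normally positive stage would implicate the construct. If that stage never appears, missing protein could be cause or consequence. Until I see protein, A stays on the list as unresolved.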